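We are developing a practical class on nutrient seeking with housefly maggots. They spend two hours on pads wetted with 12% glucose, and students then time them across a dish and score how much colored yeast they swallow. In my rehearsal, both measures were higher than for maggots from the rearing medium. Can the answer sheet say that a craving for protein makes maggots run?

Your glucose works out to 0.67 M (120 g/L divided by 180 g/mol), stronger than the 0.58 M sucrose that makes fruit fly larvae thirsty. In those larvae, water alone undoes the faster crawling, so swallowing more yeast cannot explain the running.

Houseflies may differ, so check before writing the answer. Give some treated maggots 15 minutes on water, then time them against fed maggots and others still on glucose, without prolonged rinsing. Slowing to the fed pace implicates water balance. Score yeast again too, since that appetite may persist independently.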